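Staining for S100B is meant to count astrocytes, support cells of the brain. It finds nearly all those identified by a second marker at the midline of the mouse corpus callosum, but misses many at the sides.

Orange fluorescence is used to count Richelia, a symbiont living inside diatoms. In some blooms it glows red, for unknown reasons, and occupied hosts look empty on filters. Both counts depend on a trait that some targets lack.

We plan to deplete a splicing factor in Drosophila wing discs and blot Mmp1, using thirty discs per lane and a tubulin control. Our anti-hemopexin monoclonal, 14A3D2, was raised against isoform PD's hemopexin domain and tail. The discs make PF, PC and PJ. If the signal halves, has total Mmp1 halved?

Here too, one detector reports on a mixed population, so a shift towards an invisible member would resemble loss.

| Target | Trait detected | Missed |
|---|---|---|
| Astrocytes | S100B | Many lateral cells |
| Richelia | Orange glow | Red symbionts |
| Mmp1 | One epitope | PJ |

The signal could halve simply because splicing now favours PJ. The parallels cannot identify that blind spot, which is a known property of this antibody. It detects PF and PC but not PJ, probably by binding within about 30 residues that the first two share just beyond the hemopexin domain.

Before interpreting the blot, align each protein with the entire immunogen, tail included, and merge identical entries. PD, PF and PG are one protein. Then reprobe with a common-domain antibody shown to detect separately expressed PF, PC and PJ. Claim a lower total only if that signal falls too.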